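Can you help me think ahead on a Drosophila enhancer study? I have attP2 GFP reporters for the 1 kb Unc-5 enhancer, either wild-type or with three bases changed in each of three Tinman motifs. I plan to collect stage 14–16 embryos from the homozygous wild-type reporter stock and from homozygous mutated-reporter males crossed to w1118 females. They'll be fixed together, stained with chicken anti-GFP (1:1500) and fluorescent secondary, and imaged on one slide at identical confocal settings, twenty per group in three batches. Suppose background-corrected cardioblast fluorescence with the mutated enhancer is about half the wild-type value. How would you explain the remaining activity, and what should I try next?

Before interpreting the remaining signal, consider whether the mutated-reporter embryos would be dimmer in every tissue for reasons unrelated to Tinman. Staining and insertion site are unlikely causes, because the embryos are processed together and both constructs sit at attP2. Copy number, however, does differ. Embryos from the wild-type stock carry two reporter copies, whereas those from mutated-reporter males crossed to w1118 females carry only one.

One copy should give roughly half as much GFP as two, which is the whole difference you are imagining. The mutated enhancer could therefore be fully active per copy. Simply doubling its value would be an unreliable correction, since paired transgenes at attP2 can influence each other's expression and antibody signal is only approximately linear.

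The result would thus give you no evidence yet that the mutations reduce activity, and no reason to invoke other cardiac factors or additional Tinman sites to explain a remainder.

Next, cross males from each homozygous reporter stock to w1118 females, so that all embryos carry one copy in a comparable background, and repeat the same staining and imaging. If cardioblast signals are then equal, these motif changes have little effect at these stages. If the mutated reporter is still dimmer, you have a real contribution from the motifs, and testing it in embryos lacking cardiac Tinman would show whether the remaining activity still depends on Tinman.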